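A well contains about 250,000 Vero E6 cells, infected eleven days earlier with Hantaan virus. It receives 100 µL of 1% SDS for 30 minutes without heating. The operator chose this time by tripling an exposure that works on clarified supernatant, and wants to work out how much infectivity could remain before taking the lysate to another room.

The exposure was calibrated without cells. Surviving infectivity equals free virus times its surviving fraction, plus cell-associated virus times its own surviving fraction. Supernatant measures only the first fraction, so tripling the time guarantees nothing about the second. Nor does denaturing strength: this SDS treatment can leave hantavirus monolayers infectious where milder 0.5% NP-40, on limited evidence, leaves nothing detectable.

The second term therefore needs its own test. Treat replicate infected wells with NP-40 for 30 minutes, remove detergent, culture for at least 7–9 days, and assay supernatants by immunostained plaques. Release requires all negatives, positive recovery controls and biosafety approval.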